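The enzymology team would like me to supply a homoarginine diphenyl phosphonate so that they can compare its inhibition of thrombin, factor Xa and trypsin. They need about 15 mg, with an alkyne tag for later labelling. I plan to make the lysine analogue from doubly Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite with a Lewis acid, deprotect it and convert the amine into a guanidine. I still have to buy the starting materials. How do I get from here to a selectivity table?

Everything in that table depends on my having enough lysine analogue to guanidinylate, and my draft would leave me almost none. The Birum-Oleksyszyn step gives 5% or less with the double-Boc aldehyde, and more losses would follow. Starting from 5-azidopentanal makes that step about 60–70%, with the alkynyl carbamate already in place, and leads to the same amine. That is the change to make.

I'll set up behind a shield and stay on a small scale, with no distillation of the azido intermediates, because they can explode. My sequence will be as follows.

1. I'll make 5-azidopentan-1-ol from the bromo alcohol and sodium azide in water, at 80 °C for 18 hours. After extracting with ether, I'll wash away all inorganic azide before going near dichloromethane, acid or copper.
2. I'll convert it into the aldehyde using Dess-Martin periodinane in dichloromethane, going from 0 °C to room temperature over a 4-hour reaction.
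3. I'll combine the aldehyde with the carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane, leave it for 16 hours at room temperature and isolate the azido phosphonate.
4. I'll try the reduction on a few milligrams, using polymer-supported triphenylphosphine in THF for 72 hours at room temperature, with water to cleave the iminophosphorane. Once I've filtered off the resin and seen that the alkyne and both phenyl esters are intact, I'll reduce the main batch.
5. I'll treat the amine with N,N′-di-Boc-1H-pyrazole-1-carboxamidine and a mild base, then deprotect the guanidine with trifluoroacetic acid. These Boc groups enter after the phosphonate has formed, so they never go through the condensation.
6. I'll purify the product and confirm its identity by NMR and mass spectrometry.

The team can then measure inactivation rates against the three enzymes and compare their second-order rate constants. I'll calculate my quantities backwards from 15 mg, allowing 60% for the condensation and ordinary losses elsewhere, and buy the materials for the azide route.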